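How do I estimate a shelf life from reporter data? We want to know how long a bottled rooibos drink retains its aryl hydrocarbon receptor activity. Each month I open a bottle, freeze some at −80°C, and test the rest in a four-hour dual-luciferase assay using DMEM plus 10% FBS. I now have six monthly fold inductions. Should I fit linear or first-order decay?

Reassay your frozen samples side by side in PBS before fitting either model. DMEM activates this receptor unaided, potentially a few hundredfold over PBS, and wrapping the bottle in foil does not prevent it. FBS may cancel a modest part of that one month and almost everything the next. Your curve could thus be tracking the denominator as much as the drink.

Rinse off the growth medium and apply the drink at 10% by volume in warm calcium- and magnesium-free PBS, with 10% water as vehicle. Use a dilution series to confirm that this dose is neither toxic nor saturating. Expose at least three wells per sample for four hours at 37°C, check attachment, and divide each firefly/Renilla ratio by the vehicle average. Verify that the antagonist CH-223191 at 10 µM barely lowers your baseline.

Then repeat in undiluted adult human serum. Agonists can trade places between fluids, so any shelf life applies only to the fluid tested. Sensitivity to small differences is not established, so fit a decay only if the decline exceeds the scatter between repeat runs.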